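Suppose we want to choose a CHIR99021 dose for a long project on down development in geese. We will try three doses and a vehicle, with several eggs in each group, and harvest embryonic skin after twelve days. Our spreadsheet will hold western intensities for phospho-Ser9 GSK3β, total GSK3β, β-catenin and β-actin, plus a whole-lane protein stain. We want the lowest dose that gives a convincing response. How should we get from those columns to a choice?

The total GSK3β column in a spreadsheet like this responds to treatment. In goose embryo skin, the signal sits below control from four to twelve days after one dose. We don't know why, but we do know that it cannot be our fixed reference.

Think about what happens if you rank the doses by phospho-Ser9 over total, as you might for another signalling experiment. If a dose halves the total and leaves the phospho band alone, its score doubles, and you announce phosphorylation that never increased. Besides, CHIR99021 competes with ATP. It doesn't need Ser9 phosphorylation to work. And if you discard groups whose totals differ from vehicle, you may discard the very doses you were looking for.

Could you rank by the loss of GSK3β instead? Don't. That signal later comes back, and at a high dose it overshoots, so it is no dependable gauge of treatment.

Here is what you do. First, run the replicates from every dose alongside vehicle, and check β-actin against the whole-lane stain to see whether actin has shifted. Second, with that check passed, divide each of the three target bands by its own lane's actin. Third, plot phospho-Ser9 and total GSK3β separately, and keep those plots next to any ratio you show.

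Fourth, turn to β-catenin. GSK3 marks it for destruction, so its rise is the first criterion to try. For each dose, ask whether the treated values stand apart from the variation among vehicle eggs. You have to check that, because your lowest dose may not manage it. Fifth, if the answer is murky, go back to the lysates and blot LEF1 and c-Myc, both of which also go up in treated goose skin.

Then take forward the lowest dose with a clear downstream rise at comparable loading, whichever way its total GSK3β went.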